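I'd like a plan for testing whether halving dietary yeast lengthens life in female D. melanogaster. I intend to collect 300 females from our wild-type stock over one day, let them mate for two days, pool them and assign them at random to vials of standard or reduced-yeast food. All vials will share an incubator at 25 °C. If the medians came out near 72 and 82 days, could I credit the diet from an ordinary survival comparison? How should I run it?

Yes, an ordinary comparison suits this design.

A longevity result can mislead when the groups come from separately maintained stocks, as a mutant and its control often do. An unnoticed infection in the control can shorten its life and make the other stock look long-lived. Your females come from one pool and are assigned at random, so whatever they carry is spread across both diets at the outset. You have no need to clean and rebuild stocks to make these groups comparable.

1. Rear the larvae at a consistent density, then collect, mate and pool the adults as planned.
2. Distribute the females among 20 vials of 15, and use random numbers to allot ten vials to each diet. This is the step that protects the comparison, so do not fill one treatment from one rearing bottle and the other from another.
3. Prepare the foods identically apart from the yeast. Code the vials, intermingle them in the incubator and rotate their positions.
4. Transfer all flies to fresh food every two or three days. Record deaths at each transfer, and record escapes or accidental losses as censored observations.
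5. Continue until all flies have died, keeping track of the vial each came from.
6. Plot Kaplan–Meier curves and report the medians with confidence intervals. Compare the curves with a log-rank test, and check the conclusion with a model that allows for flies sharing vials.
7. Repeat with a fresh cohort, randomized in the same way.

An infection shared by both groups could alter the size of the response, so describe the effect as measured in your stock under your conditions. If the difference is statistically supported and repeats, conclude that reducing the yeast extended these females' lives.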